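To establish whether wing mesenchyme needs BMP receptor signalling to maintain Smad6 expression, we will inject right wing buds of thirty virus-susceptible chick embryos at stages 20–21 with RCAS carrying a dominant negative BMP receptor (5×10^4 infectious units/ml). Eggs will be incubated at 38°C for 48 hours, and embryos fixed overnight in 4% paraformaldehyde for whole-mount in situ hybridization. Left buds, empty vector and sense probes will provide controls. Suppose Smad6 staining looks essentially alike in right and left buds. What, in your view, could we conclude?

The titre of 5×10^4 infectious units/ml is several thousandfold below the roughly 10^8 or more normally used for limb bud infection. An injection of around 0.1 μl would deliver about five infectious particles, and even a full microlitre only fifty, into a bud containing tens of thousands of cells. RCAS does replicate in susceptible embryos, but each round takes much of a day, so 48 hours would probably yield only scattered infected patches. Because the dominant negative receptor acts only in cells expressing it, nearly all the mesenchyme would continue signalling normally.

Matching Smad6 staining is therefore expected whether or not its maintenance requires BMP signalling. Thirty embryos would repeat the same inadequate exposure, and none of the controls demonstrates infection or pathway blockade.

The experiment should use virus concentrated to at least 10^8 units/ml, with coverage mapped by a viral probe or Gag staining and blockade confirmed by loss of phospho-Smad1/5. Smad6 can then be assessed within infected regions on adjacent sections. As designed, the negative result would leave the question unanswered.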